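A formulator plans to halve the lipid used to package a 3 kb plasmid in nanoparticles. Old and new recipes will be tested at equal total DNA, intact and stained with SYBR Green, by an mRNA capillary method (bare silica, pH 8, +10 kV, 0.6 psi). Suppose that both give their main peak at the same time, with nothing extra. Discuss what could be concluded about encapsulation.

A good answer sets aside unequal loading, since total DNA is matched.

The weakness is that a peak's contents are inferred from its position. Different species with similar mobility can replace one another without moving the peak. In plasma, a lipid-linked oligonucleotide can stay in an albumin-sized fraction even when albumin is absent, possibly because other proteins of that size carry it.

Here, free plasmid could similarly take the place of packaged plasmid. The formulator would overestimate encapsulation and might adopt a recipe with too little lipid.

Nothing about encapsulation follows, because free plasmid co-migrates with dye-stained particles under these conditions, even though free mRNA separates. Both recipes should be rerun with electroosmotic flow suppressed by a neutral coating, at −10 kV and 0.6 psi forward pressure, which brings free DNA out first. Its concentration should be read from matrix-matched standards and divided by the total in a propanol-disrupted aliquot, since shielding of packaged DNA distorts raw area shares.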